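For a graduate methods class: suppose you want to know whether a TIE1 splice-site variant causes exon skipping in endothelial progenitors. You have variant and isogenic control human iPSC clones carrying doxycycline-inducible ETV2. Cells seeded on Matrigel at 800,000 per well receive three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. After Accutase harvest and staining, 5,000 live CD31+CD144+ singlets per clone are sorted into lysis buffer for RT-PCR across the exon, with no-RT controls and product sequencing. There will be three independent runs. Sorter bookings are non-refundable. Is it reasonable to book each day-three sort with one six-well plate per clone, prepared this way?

What I would lose on a bad day is the booking, so I need to know whether either clone could plausibly fail to supply 5,000 cells. Six wells at 800,000 give 4.8 million seeded cells, making the target about 0.1% of the input. If I pessimistically recover only a tenth as live singlets, find just a tenth of those double positive, and lose half during sorting, I still collect 24,000.

Could the induction fail outright in such a plain medium? Advanced DMEM/F12 already contains insulin, transferrin and albumin, and forced ETV2 drives the endothelial programme directly, so omitting VEGF or a separate mesoderm step is not an obvious obstacle. Three days is a reasonable interval for CD31 and CD144 to appear, and I need only a small minority to express both. Accutase is routinely used before staining these markers, and the margin allows for some loss of signal.

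The clones could differ in ETV2 induction, or the variant itself could reduce endothelial differentiation or survival. That would matter if I were comparing yields or bulk cultures. Here I collect equal numbers through the same gate, which removes most of the difference in composition, and even a severalfold deficit leaves enough cells. Residual differences in maturity might shift TIE1 abundance, but they are an unlikely explanation for a specific skipped junction at the mutated exon that recurs across three runs.

Nonsense-mediated decay could selectively deplete a frameshifted product, while PCR could favour the shorter one. I would therefore not read band intensities as exact splicing rates, but neither effect argues against this preparation. Five thousand cells should provide ample RNA for an endothelial transcript, and the no-RT controls and sequencing establish what the bands are.

The risk of wasting a sort for lack of cells looks small. I would book all three day-three sorts with one plate per clone, as planned.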